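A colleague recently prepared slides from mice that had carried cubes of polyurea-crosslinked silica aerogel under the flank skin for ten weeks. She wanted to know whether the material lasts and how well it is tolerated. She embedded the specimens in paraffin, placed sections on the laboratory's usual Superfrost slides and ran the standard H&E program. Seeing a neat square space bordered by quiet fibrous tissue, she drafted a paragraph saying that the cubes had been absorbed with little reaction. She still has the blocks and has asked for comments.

Using the usual adhesive slides works for most tissue, but this aerogel readily falls off Superfrost in the first stages of staining. Switching to silane or poly-L-lysine would invite the same problem. The material endures processing and sectioning, so a square space is just what she should expect even from an intact cube. Cells clinging to it may have gone too, which puts the mild reaction in doubt along with the absorption.

The essential correction is to recut the blocks onto egg albumin-coated glass, which can keep the aerogel attached through H&E and coverslipping. She could also retain it with polymethylmethacrylate embedding and plastic slides, but the plastic's refractive index would compromise the microscopy.

She should start by checking her dissection records for whether each cube was present, how large it was and what state it was in, and record those details at every future retrieval. Next she should cut several 5 µm sections per block, as the hard cubes may not yield an even slice immediately.

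The case for albumin rests on little evidence, so she should initially stain just one section, accompanied by aerogel that has never been in an animal. Both need inspecting while still in wax and again when coverslipped. A cube missing in wax was probably lost at the blade or during transfer. One that vanishes afterward did not adhere. Once retention is confirmed, the rest can follow.

For any exhausted block, she can still score the nearby tissue, but must report the cube's area and any torn boundary as not assessable. The space by itself demonstrates neither degradation nor a cyst.

The person reading the new slides should be told the coating and use the unimplanted material to interpret dye uptake, knife lines, darker regions and uneven focus. Her revised paragraph may describe tissue touching the cube, but cannot claim growth into pores too small for light microscopy.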